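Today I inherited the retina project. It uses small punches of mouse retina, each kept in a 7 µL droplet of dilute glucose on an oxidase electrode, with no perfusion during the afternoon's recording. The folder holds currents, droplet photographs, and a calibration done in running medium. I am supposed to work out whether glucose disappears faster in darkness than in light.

I'm really measuring peroxide, and nothing rinses it away, so that calibration could conceal depletion. Our chip might be fine, but I need an enzyme-free electrode and retina-free droplets to know.

If they show considerable peroxide, I'll treat it as another species and time its clearance alone, pump off, to get kP. Then I'll subtract background, multiply by V/V0 to undo droplet shrinkage, and fit a·exp(−kP·t) + c·exp(−kt). Glucose loss is described by k, which I'll compare between dark and light. The approach is barely validated, so I'll also save droplets for glucose assays.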